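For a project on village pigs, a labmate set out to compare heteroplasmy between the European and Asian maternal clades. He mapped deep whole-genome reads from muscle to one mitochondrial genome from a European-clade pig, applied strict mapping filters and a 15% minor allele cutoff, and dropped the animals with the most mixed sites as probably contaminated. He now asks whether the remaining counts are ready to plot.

They are not ready, and the dropped pigs should go back in. Asian-clade reads on a European reference can show many spurious mixed sites, which depth, strict mapping and a 15% cutoff do not prevent. You risk both discarding sound Asian samples and plotting a false excess among the rest. Assign each pig's clade from a coding-region tree, realign it to a complete reference near that clade's root, and recount. Only then identify outliers, reporting the comparison with and without them. Aligning each clade to the opposite reference too will show how much the choice matters here.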